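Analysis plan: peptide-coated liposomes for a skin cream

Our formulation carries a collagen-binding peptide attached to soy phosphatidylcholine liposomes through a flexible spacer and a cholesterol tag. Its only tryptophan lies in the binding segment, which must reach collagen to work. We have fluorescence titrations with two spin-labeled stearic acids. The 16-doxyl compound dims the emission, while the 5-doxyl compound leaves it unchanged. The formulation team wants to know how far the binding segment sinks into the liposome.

We will locate the tryptophan by its water exposure and calculate no depth from these titrations. A buried residue usually responds to both probes. The mobile 16-doxyl group can reach the interface, so its nominal position could put a surface residue 1–2 nm too deep.

The primary analysis will be acrylamide titration with and without liposomes, exciting at 290 nm. We will fit unquenched over quenched intensity to I₀/I = 1 + Ksv[acrylamide]. Retaining roughly 60% or more of the buffer Ksv will favor exposure. Untagged peptide will reveal any drop unrelated to anchoring. We will also compare spectra, since burial usually makes emission bluer and brighter.

Because free peptide also looks exposed, we will require a saturable, peptide-dependent change in the 455/525 nm excitation ratio of di-8-ANEPPS-labeled liposomes, read at 670 nm.

If the peptide binds and remains accessible, we will place its tryptophan at the surface. Burial will require both strong protection and matching spectral changes. The probe-mobility explanation is inferred from limited evidence in POPC, so we will also verify that both probes enter our liposomes.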